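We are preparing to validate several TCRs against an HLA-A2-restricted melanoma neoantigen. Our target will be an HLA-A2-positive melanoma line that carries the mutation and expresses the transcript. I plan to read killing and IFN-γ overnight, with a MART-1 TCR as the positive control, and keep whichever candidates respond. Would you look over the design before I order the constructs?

What catches my eye is that nothing shows your only target presents the mutant peptide. Neither the transcript nor the MART-1 control establishes that. In hepatitis B, HepG2.2.15 cells are killed through one envelope epitope, S20, yet missed by some TCRs against another, S172, including a receptor that kills other infected cells. Your system deserves a check for the same problem.

Add an unrelated HLA-A2-positive line transfected with the full-length mutant gene, with wild-type and empty-vector partners. I would try both modest and strong expression from the outset.

If a miss on the melanoma leaves you undecided, overexpress the mutant gene there beside empty vector, verify expression, and repeat both readouts. A restored response means you keep the TCR, noting that it may require abundant antigen. Continued silence is uninformative unless another TCR against this neoepitope recognizes those cells without added peptide.

Reserve rejection for receptors that fail everywhere, including on a proven presenter of the epitope. Take any with a mutant-specific response forward to testing on further tumour material with natural expression.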